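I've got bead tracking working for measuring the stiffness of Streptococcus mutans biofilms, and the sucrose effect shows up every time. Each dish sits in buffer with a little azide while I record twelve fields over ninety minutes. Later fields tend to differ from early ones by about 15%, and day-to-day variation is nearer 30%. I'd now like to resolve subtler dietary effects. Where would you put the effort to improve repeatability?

I'd put most effort into the day-to-day variation, chiefly by growing and measuring every diet alongside a reference on the same day. Analyse log stiffness with day as a block and dish as the replicate, so that shared daily shifts cancel. Standardise the inoculum, biofilm age, medium batch and feeding times, and record final pH, since acid production affects the matrix.

The 15% drift is also worth fixing because it's systematic. The likeliest cause is the biofilm swelling or losing ions in fresh buffer, followed by temperature settling or evaporation. Use a fixed equilibration period, starting with thirty minutes, in a covered dish at stage temperature. Azide won't reliably stop S. mutans metabolism, because it ferments, so rinse out residual sugar thoroughly.

To separate time from position, revisit one field every ten minutes in a trial dish. If it plateaus, that sets your equilibration time. If it never changes, the difference is spatial, so randomise field order. Either way, hold the height above the glass constant.

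I'd then try six fields per dish and twice as many dishes, alternating treatment order. Also track beads stuck to glass, since stiff biofilms can approach your noise floor. Three paired days will give a rough variance for sizing the real experiment.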